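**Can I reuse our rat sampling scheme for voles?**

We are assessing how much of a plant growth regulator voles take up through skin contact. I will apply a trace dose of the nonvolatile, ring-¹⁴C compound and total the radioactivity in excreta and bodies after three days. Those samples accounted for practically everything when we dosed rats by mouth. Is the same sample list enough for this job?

No, add expired air. Another species may turn even a nonvolatile, ring-labelled compound into CO₂, and missing that makes uptake look too low. Even oral vole data would not limit the loss after skin dosing.

Keep each vole in a sealed, ventilated chamber with the site guarded. Route outgoing air through paired isopropanol traps, then paired 1 N NaOH traps, on ice. Replace them at 4, 8, 12, 24, 48 and 72 hours, and include the exhaled label in absorption. No dependable correction factor exists, so keep trapping unless a matching three-day pilot shows negligible exhalation.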